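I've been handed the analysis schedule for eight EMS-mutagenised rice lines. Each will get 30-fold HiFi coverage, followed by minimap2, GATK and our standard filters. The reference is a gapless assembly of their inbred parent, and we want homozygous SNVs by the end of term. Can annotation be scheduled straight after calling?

People will ask about long-read error rates, but HiFi at this depth is ample for homozygous substitutions.

Seeking rare exceptions among so many ordinary observations does give me pause, since mistakes can outnumber them. In malaria parasites, technically failed knockouts can outnumber truly essential genes. The equivalent in plant variant calling is reads from sequence missing in the reference, which settle confidently on related repeats and create false SNVs.

That requires the sample to contain sequence that the reference lacks. Ours is the complete genome of these lines' own parent, and EMS chiefly changes single bases, so the reads have proper places to go. I needn't allow time for origin-filtered simulations or a search for a closer reference. I'll run the usual pipeline and schedule annotation directly afterwards.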